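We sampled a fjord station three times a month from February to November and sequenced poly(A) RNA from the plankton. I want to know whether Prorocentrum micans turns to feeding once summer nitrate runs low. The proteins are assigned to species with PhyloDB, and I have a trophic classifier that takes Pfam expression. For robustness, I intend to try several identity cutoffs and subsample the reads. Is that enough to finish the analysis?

Both checks stay inside PhyloDB, so neither reveals what its Prorocentrum reference lacks. Missing genes can pass for inactive ones, and the database alone can determine whether you see a summer switch.

1. Search the same proteins separately against EukProt, with matching settings. Best hits above 90% identity are a reasonable, though unvalidated, starting point. Confirm that both collections cover your species, and give agreement less weight if they use the same source transcriptomes.
2. Make Pfam profiles from each set of bins. Keep the selected features, fill gaps with zeros, and use the scaler fitted during training. Enforce your model's minimum, such as more than 800 expressed Pfams.
3. Classify, then take each month's majority within each database. Display both calendars, marking insufficient data differently from disagreement.
4. Add up transcripts per million by KEGG pathway in each bin. Ask whether photosynthesis and carbon fixation decline in summer relative to digestion, fatty acid degradation and autophagy.

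Claim a predicted switch only if both calendars show it and the pathways fit. Otherwise, leave it unresolved. Demonstrating actual feeding will take ingestion measurements.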